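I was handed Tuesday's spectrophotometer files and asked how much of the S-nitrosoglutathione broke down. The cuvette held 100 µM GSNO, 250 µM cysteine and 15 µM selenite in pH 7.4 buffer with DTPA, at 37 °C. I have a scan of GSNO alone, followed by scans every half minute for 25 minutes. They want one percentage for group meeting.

My first instinct is to compare the first and last A334. But this mixture can exhaust its GSNO in roughly five minutes, then climb to a steady absorbance from secondary products. Subtracting A500 won't cancel that, so I could call a finished reaction half finished.

I'll plot A334 − A500 against time, find the trough, and report (A_start − A_min)/A_start with its time. If the curve climbs afterward, I'll write "at least" before the percentage. I'll also check that the 334 nm band vanishes and whether raw A480 rises, which would signal those products.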